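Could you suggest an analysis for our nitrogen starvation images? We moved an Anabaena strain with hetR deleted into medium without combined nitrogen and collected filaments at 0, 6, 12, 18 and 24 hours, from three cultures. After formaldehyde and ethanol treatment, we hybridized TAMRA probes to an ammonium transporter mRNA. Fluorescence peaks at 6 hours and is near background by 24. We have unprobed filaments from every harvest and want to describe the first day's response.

You can analyze this as an ordinary rise and fall in transcript abundance.

A blank at 24 hours needs special handling when the blank cells are heterocysts. Their newly completed envelope probably keeps probes out for a while, and they can label again at around 48 hours, so stopping early gives a false impression of shutdown. Your strain lacks hetR, however, and cannot begin heterocyst differentiation. None of its cells builds that envelope, so there is no reason to add a second day in search of returning signal.

1. Confirm that all images were taken with the same laser power and detector settings, and that the brightest samples are not saturated.
2. Outline cells in brightfield so that dim cells are as likely to be included as bright ones. Exclude lysed cells by one fixed rule, and record how many you exclude, because this strain is starving.
3. For each harvest, calculate k as the probe channel divided by the pigment channel in unprobed cells. Use a separate value for each time, since starvation breaks down pigments.
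4. For each probed cell, calculate corrected signal = probe channel − k × pigment channel.
5. Set a detection threshold from the corrected values of the matching unprobed cells, and find the fraction of probed cells above it.
6. Average within each culture, then plot intensity and fraction labeled against time, treating the three cultures as your replicates.
7. If the probe set is new, validate it as usual against a strain lacking the probed region.

Report that the transcript is highest at the 6-hour sample and approaches the detection limit by 24 hours. Keep that conclusion to this mutant, since wild-type filaments would be starting to fix nitrogen by then. Describe it as a change in abundance, because the images do not separate slower synthesis from faster decay.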